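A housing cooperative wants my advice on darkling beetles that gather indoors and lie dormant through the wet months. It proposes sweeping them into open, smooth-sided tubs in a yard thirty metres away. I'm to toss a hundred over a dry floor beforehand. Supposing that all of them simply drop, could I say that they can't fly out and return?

That would be a claim about every circumstance, drawn from one that lacks the pressures of real life. Whatever emerges only under pressure gets missed that way. I think of steroid-treated zebrafish larvae, whose fragile muscle passes inspection at rest and tears after a warm spell of swimming, probably from the added load.

My dry floor is their restful dish, and rain in the tubs would be the challenge. Dormant darkling beetles may do nothing when tossed and yet fly when wet, probably because the urge to find shelter persists. I could certify them flightless just before we put them in the very conditions that make them leave.

So falling beetles wouldn't justify the claim. I'll set an earthen tile in a tray, add water halfway up, and make sure it touches no side. About 20 randomly picked beetles will go on the wet top, with no route out on foot, and I'll repeat with fresh batches. That won't tell me whether they can cover thirty metres, but any takeoff proves that they can fly, and then I'll recommend lids.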